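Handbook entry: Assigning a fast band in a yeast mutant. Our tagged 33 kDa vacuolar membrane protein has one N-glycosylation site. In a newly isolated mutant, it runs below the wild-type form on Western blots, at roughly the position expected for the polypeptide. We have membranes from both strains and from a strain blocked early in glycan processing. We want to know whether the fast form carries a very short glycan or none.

First establish whether your gel can distinguish one sugar from none. Endo H leaves one GlcNAc, whereas PNGase F removes the whole glycan. That 0.2 kDa looks negligible, but it can visibly slow a membrane protein this small.

1. Denature the early-blocked sample in 1% SDS at room temperature. This strain supplies Endo H-sensitive protein, and avoiding boiling limits aggregation.
2. Prepare untreated, Endo H and PNGase F portions, digesting completely. Add nonionic detergent before PNGase F, because SDS inhibits it.
3. Load them in that order, followed by the unknown. Keep bands thin and equally intense so that small offsets show.
4. Look for Endo H reproducibly above PNGase F. Evidence for this gap is limited, and without it your gel cannot answer the question.
5. If they separate, place the unknown. Alignment with PNGase F supports no glycan, while a slightly higher position suggests residual sugar.
6. Digest the unknown with PNGase F too. A shift confirms N-glycan, but no shift is inconclusive, since single GlcNAc stubs resist the enzyme.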